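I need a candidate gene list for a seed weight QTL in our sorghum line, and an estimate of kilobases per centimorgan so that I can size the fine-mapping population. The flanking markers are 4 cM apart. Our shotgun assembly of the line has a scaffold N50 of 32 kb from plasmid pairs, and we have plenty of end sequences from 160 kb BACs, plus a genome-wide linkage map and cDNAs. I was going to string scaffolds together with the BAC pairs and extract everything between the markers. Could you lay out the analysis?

Both answers depend on having the right scaffolds between your markers, and BAC pairs alone are unlikely to deliver that. A 160 kb clone spans about five of your scaffolds. The chain carrying your markers could omit many intervening scaffolds, perhaps including the causal gene. If you placed the other chains end to end to recover them, their gaps would exaggerate the distance. This can happen even with abundant ends, so establish local order first.

1. Make sure all plasmid links have been used, shortest inserts first. Throughout, insist on at least two supporting observations per join.
2. Fetch a public, independently produced assembly of a close sorghum cultivar. An unfinished draft will do, because most of its breaks will not coincide with yours. Compare its marker order with your map, especially around the QTL. If no collinear relative exists, substitute 40 kb fosmid end pairs for steps 3 and 4.
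3. Align your scaffolds to it, letting single-copy divergence determine the identity cutoff. Build unique anchors by chaining reliable hits with dynamic programming, accepting small gaps for repeat polymorphisms.
4. Merge scaffolds anchored in succession on the same cultivar scaffold. Use its order, orientation and approximate spacing only. Filling gaps with its bases could give you the wrong allele at the very gene you want.
5. Add the BAC pairs now, and place the super-scaffolds on the linkage map.
6. Check that total span does not greatly exceed genome size estimated from your unmerged scaffolds plus unassembled reads. Look for whole cDNA alignments and few genes among unplaced pieces. The approach has a limited track record and could mask an inversion, so examine genetic against physical position across the QTL.
7. List the genes between the flanking markers, and divide the interval's length in kilobases by 4 to obtain kilobases per centimorgan.

Treat that ratio as approximate when sizing your population, because some gap lengths describe the other cultivar.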